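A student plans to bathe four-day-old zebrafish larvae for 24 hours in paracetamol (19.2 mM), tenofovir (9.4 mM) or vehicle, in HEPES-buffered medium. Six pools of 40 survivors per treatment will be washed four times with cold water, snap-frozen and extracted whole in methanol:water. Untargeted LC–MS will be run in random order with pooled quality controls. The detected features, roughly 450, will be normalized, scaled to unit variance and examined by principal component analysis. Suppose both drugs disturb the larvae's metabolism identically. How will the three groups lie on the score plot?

My first thought is that identical disturbances should put the two drug groups together, away from vehicle. But that assumes the features all belong to the fish, so I need to follow the drugs too.

Each starts in the bath at 10–20 mM, and some enters the larvae over 24 hours. Paracetamol crosses membranes readily and becomes sulfate, glucuronide and glutathione-derived conjugates. Tenofovir is charged and enters poorly, but even 1% of the bath concentration would be roughly 100 µM, comparable to many native metabolites, and some may be trapped by phosphorylation. Four cold washes remove the medium and some free drug, but leave much of the internal material, especially charged products. Freezing preserves these, methanol:water extracts them, and the ion source multiplies them into adducts, fragments and isotope peaks. Pooled quality controls won't remove them, because they are real, reproducible signals.

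Would there be enough to matter? Unit variance scaling removes the advantage of intensity, so I need to count them. My rough guess is ten to a few dozen of the 450 features. Each is present in one group and absent from the other two, so they vary together almost perfectly. With 18 samples, independent noise across 450 features gives a leading component worth roughly 35 features' variance. A few dozen drug features could therefore claim a leading axis, while a handful might only show in later components. Normalizing to total signal could widen the separation, since large drug peaks would depress every other feature in that group.

I therefore expect three separate clusters, most likely with the shared response dividing vehicle from both treatments on PC1, and drug-derived features dividing paracetamol from tenofovir on PC2. That gap would not demonstrate different effects on metabolism. The student should identify and remove the drugs, their metabolites and associated ions, using the loadings, expected masses and drug-spiked control extracts, then renormalize and repeat the analysis. Only then should the treated groups overlap, apart from vehicle.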